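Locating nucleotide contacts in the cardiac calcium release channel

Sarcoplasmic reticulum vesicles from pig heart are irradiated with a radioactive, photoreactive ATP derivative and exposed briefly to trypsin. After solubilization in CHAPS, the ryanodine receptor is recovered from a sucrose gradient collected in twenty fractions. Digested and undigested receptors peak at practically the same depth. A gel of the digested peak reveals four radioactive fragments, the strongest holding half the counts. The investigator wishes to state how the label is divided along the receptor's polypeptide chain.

That statement requires an inventory of the whole gradient. Once the chain has been nicked, detergent may release an entire domain, which stays near the top while the remainder sediments almost as before. Sedimentation varies roughly as mass to the two-thirds power at constant shape and density, so a 12% loss slows the particle by about 8%, or around one fraction. The missing domain could nevertheless be among the most heavily labeled. Evidence for this behavior is narrow, and the role of detergent is unproven, so treat it as a possibility to test.

First, prepare matched gradients of undigested material and of digests labeled with and without excess ATP. Examine all fractions and the pellet on gels for label and protein.

Second, identify every competable band by N-terminal sequencing or mass spectrometry. This is the decisive step. The upper fractions contain the calcium pump, which also binds ATP, so neither position nor competition distinguishes its fragments from the receptor's.

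Third, sum each receptor fragment's competable signal across the gradient, correcting for the proportion loaded, and divide by the receptor total. If shed regions carry a fraction f, multiply peak-only shares by (1 − f). Were f one third, the apparent half would become one third. For labeling per unit mass, take the label-to-stain ratio without competitor minus that with competitor, wherever the fragment lies.

Fourth, compare the total with label in undigested receptor. Also label and digest purified receptor and load it directly on a gel. Labeled bands seen there but absent from the peak suggest shedding, though purification may alter labeling and cleavage.

Finally, align labeled and unlabeled fragments, grouping precursors with products. Unlabeled overlaps narrow the candidate regions, within the uncertainty of gel-derived ends. Intensity also reflects crosslinking efficiency and gives neither affinity nor site number.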